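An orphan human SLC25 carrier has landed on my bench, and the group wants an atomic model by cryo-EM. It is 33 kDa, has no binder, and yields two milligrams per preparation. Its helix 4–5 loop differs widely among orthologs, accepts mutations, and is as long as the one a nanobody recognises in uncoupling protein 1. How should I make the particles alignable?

Supply is the customary headache, but two milligrams will cover plenty of grids.

What matters is that whatever I add will report the position of something nearly invisible. A loosely coupled reporter gives a slightly wrong position in every image, and fine detail averages away. My reflex would be BRIL and its Fab, but those junctions can probably flex despite careful design. I could gain enough mass and still be unable to trace the carrier.

So I'll start from the existing nanobody and move its epitope onto my protein. That means about 20 residues of the uncoupling protein loop, joined where the backbones superpose, in register and linker-free, plus nearby substitutions to recreate its surroundings. I'll make the nanobody NabFab-compatible using TC-Nb4's framework, leaving its antigen contacts alone, and assemble carrier, nanobody, NabFab and elbow nanobody in undecyl maltoside. Side-chain resolution has precedent in only one carrier, so I'll check expression against wild type, coelution, and the carrier's helices in pilot data before committing.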